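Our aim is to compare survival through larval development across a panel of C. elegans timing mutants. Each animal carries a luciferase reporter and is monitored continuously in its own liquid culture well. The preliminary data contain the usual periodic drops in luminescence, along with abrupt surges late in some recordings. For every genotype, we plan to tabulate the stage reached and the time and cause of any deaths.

No surge will automatically be entered as death by vulval rupture. When it takes the place of an expected drop, the animal may be alive and unable to shed its pharyngeal cuticle. We will end a run after such events and examine heads and vulvas of worms taken from those wells, alongside normally cycling siblings. Cuticle still joined through the mouth plug will count as a defective molt. Plate-grown substitutes are excluded because the defect may occur only in liquid. Anatomical support comes from one double mutant, so each genotype needs its own confirmation.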